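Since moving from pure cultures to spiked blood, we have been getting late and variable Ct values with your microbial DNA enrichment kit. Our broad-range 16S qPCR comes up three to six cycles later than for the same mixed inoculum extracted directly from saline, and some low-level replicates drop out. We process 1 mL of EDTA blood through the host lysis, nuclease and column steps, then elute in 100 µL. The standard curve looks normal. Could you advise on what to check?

The likeliest cause is bacterial DNA loss during host depletion. Frozen, stressed or fragile cells can lyse early, exposing their DNA to the nuclease. Use fresh cultures and unfrozen blood, keep lysis to the minimum specified time, and leave a little liquid above the pellet.

To locate the loss, compare saline and blood spikes through the full workflow with your direct extraction, matching input and elution volumes. Late saline results implicate processing, including incomplete nuclease inactivation. Testing strains separately reveals selective loss.

Also check for inhibition by diluting the eluate tenfold. A shift well below 3.3 cycles suggests haem or ethanol carryover, so add a wash and dry spin.

For dropouts, elute in 50 µL and run triplicates. If losses persist, send us these results and your lot number.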